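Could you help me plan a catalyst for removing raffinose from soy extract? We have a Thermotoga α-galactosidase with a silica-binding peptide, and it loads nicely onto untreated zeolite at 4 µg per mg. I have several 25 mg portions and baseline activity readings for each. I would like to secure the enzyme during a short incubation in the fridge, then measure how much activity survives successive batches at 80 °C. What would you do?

I would make 10% glutaraldehyde the lead condition, because too little crosslinking is your larger risk. Untreated zeolite has no amines and the peptide can let go, so retention depends on a continuous mesh of protein. A quick, chilled treatment at the familiar 0.5% may leave about half unsecured.

1. Suspend one portion in 200 µL of 25% glutaraldehyde plus 300 µL of 50 mM phosphate, pH 6. Set up others at 3%, 0.5% and zero.
2. Rotate them for 1.5 hours at 4 °C, then give each three 2.5 mL buffer washes.
3. Extract samples three times for five minutes with room-temperature 1 M betaine, pH 6. Unlike buffer, this should strip the untreated control.
4. Compare eluate and particle activities with your baselines. Eluted activity signals insufficient linking, whereas a reduced total suggests damage or poor diffusion through clumps.
5. Take the weakest treatment that stops elution and preserves activity into your soy batches, alongside the untreated control.

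Please keep the lower doses in the plan, since experience with 10% covers few enzymes and yours may need less.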